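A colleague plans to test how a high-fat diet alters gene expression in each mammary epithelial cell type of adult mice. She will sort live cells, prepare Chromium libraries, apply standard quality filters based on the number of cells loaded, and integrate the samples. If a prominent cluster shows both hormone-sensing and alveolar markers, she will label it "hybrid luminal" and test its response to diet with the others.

That label is premature. In this tissue, some such clusters have the hallmarks of doublets, two cells read as one, even after sorting. They can far exceed loading-based allowances, which reflect only accidental co-capture. A workable revision is to examine each mouse before integration for four signs: raised counts, no cluster-specific markers, DoubletFinder calls concentrated there at a 20% expected rate, and close agreement with a synthetic average of the two parent profiles. She should discard only clusters showing all four, record them as putative doublets, rescreen the merged data at 10%, and then test the diet.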